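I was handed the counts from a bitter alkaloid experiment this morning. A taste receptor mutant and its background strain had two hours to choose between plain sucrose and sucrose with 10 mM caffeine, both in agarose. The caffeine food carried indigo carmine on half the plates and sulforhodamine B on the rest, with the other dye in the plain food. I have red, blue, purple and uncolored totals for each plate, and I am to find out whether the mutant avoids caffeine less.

Before pooling, I need to decide whether both dye arrangements can be trusted. A swap cancels dye preference provided that both colors stay visible in both foods. The exception I know is papaverine, which makes indigo carmine less visible over time. Blue papaverine meals can go unseen, inflating avoidance and lowering apparent participation, so that compound always belongs in the red food.

These plates contain caffeine. There is no papaverine in either food, and the fading has not been reported for caffeine. Being a bitter alkaloid is no reason to discard half of a balanced experiment. I will use both arrangements in the ordinary way.

1. I will calculate participation for each plate as colored flies divided by all flies. Plates reaching 50% go into the preference analysis, and I will record how many fall short in each genotype.
2. I will translate colors into foods using the plate records. Red means caffeine only where caffeine was red, and blue means caffeine only where it was blue. Purple always means both foods.
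3. I will calculate each index as (caffeine only − plain only)/(caffeine only + plain only + both). Negative values then mean avoidance in either arrangement. Uncolored flies count as unfed and stay out of this denominator.
4. For each genotype, I will average the plates within each arrangement and then average those two means. Equal weighting keeps the dyes balanced even if the cutoff removes more plates from one set.
5. I will compare genotypes with plates as the replicates and dye arrangement as a blocking factor, reporting the difference with a confidence interval. Participation gets its own panel.

If the mutant's index is reliably less negative than that of its background strain, I will read that as weaker caffeine avoidance. The counts I already have are suitable for the job.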